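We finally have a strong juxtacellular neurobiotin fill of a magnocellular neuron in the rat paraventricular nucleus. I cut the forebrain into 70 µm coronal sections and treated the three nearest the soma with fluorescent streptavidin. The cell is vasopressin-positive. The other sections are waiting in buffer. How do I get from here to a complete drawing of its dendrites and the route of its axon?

Leave every process unnamed until you have seen its whole course. Such cells can have two to four axon-like processes, so settling on one can turn central projections into supposed dendrites.

1. Complete all fluorescence photography, including vesicular glutamate transporter 2 (vGluT2) on possible axons.

2. Streptavidin occupies the tracer in your three treated sections. Give them biotinylated peroxidase alone at 1:100 overnight, complete avidin-biotin complex for an hour, and then diaminobenzidine. Otherwise keep handling uniform so that sections shrink equally.

3. At 100×, number everything leaving the soma and proximal dendrites, checking adjacent sections too. Several processes may share a starting point. Trace them all, even after finding a convincing axon.

4. Sort the non-dendritic processes. Main axons, possibly two, are beaded and often thick, and curve laterally past the fornix toward the median eminence. Collaterals branch from them, sometimes beside the soma. Additional axon-like processes start independently and contain vGluT2, hold their diameter over long distances, or branch profusely into thin beaded strings. Beads alone settle nothing, so give short, finely beaded dendritic offshoots their own color as unclassified.

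5. Develop alternate sections outward until label ends, then fill in the series, which may exceed 1.4 mm. Inspect the preoptic area, amygdala, lateral habenula and the route beside the third ventricle toward the suprachiasmatic nucleus.

6. If a fiber vanishes at the fornix, stria medullaris or internal capsule, search that tract and its targets. Draw any gap and call the connection inferred.

7. Photograph each origin through focus, since tracer can enter a touching neuron's process. Filled fibers form continuous tubes, whereas endogenous biotin forms dots.

8. Report axonal origins and branch points by class, both including and excluding unclassified processes. Incomplete filling makes these minimums.

The supporting evidence is sparse and initial segments are unconfirmed, so write "axon-like" and accept a count of one if full tracing supports it.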